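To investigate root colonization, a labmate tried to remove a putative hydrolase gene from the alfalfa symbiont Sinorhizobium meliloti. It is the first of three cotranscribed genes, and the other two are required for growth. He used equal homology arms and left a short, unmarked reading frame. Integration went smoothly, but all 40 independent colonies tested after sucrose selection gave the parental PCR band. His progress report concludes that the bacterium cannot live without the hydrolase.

The conclusion is premature, because this allele may disturb three genes. Preserving the reading frame protects translational coupling, but it can still remove an internal promoter or make the message unstable. If the two essential products run short, only parental colonies survive, even when the hydrolase is dispensable.

He should first check how this locus has been disrupted in related rhizobia. Then he should reuse his arms to replace the gene with a resistance cassette that carries its own promoter, lacks a terminator and points toward the downstream genes. He must spare the next gene's ribosome-binding site and start codon. Adding the antibiotic to the sucrose plates eliminates wild-type revertants. Single crossovers are also resistant, so PCR must show that both vector and intact gene are gone. The cassette stays in permanently.

Support for this remedy is thin and comes from another genus, so he should measure both downstream transcripts against the parent. Any colonization defect can be assigned to the hydrolase only if that gene alone, supplied in trans, corrects it.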